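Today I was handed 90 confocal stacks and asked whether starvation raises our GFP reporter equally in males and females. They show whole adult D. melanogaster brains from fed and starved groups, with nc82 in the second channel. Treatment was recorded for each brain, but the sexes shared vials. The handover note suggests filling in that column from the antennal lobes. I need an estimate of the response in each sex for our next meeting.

My comparison depends on that missing column. If glomeruli give me the wrong sex for one brain in every six or seven, the two estimated responses will drift toward each other, and I could miss a real difference.

I have better evidence in the same nc82 images. The male protocerebrum has a wider ring around the mushroom body peduncle, a heavier arch over the central complex and a bigger lateral junction linking them. I will judge those first, then look for a larger pars intercerebralis region, keeping DA1 as corroboration. These features show in raw slices, so I can skip registration.

I need examples of known sex to study at matched depths, plus a fresh coded batch to test myself. I ought to get practically all of them right, but that has only been established in one lab. Repeated misses would send me back to my landmarks, dorsal damage and stain penetration.

After that, I will hide GFP and treatment, call each brain, and lock the labels. Only then will I estimate each response and test the sex-by-starvation interaction.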